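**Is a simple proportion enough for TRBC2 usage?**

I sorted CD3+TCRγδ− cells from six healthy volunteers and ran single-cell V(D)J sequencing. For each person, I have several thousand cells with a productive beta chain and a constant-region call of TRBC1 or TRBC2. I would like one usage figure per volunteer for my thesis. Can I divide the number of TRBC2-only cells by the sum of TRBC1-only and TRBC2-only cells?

**Best answer**

Yes. Use 100 × TRBC2-only cells / (TRBC1-only cells + TRBC2-only cells), separately for each volunteer.

That formula can mislead when the calls come from antibodies. A weak anti-TRBC2 stain leaves real positives looking negative, and dividing by the single-positive total does not restore them. Your calls come from sequence, and your sort used neither TRBC antibody, so dim TRBC2 staining cannot have removed cells from either count.

Apply your ordinary quality filters, remove likely doublets, and keep cells with one productive beta chain and an unambiguous constant-region assignment. Count each barcode once, since you want the proportion of cells. Describe the result as a percentage of cells with an assigned beta chain, and say how many were excluded.

If you later add flow measurements, reports on anti-TRBC2 reagents vary between labs, so check yours alongside anti-TRBC1 on healthy cells. For the thesis data you have now, go ahead with the proportion.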